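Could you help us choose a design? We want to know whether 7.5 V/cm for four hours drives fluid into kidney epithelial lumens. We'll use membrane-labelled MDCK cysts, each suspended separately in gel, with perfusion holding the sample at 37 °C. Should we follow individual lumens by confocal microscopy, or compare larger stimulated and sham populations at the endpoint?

Heating is the usual concern with current, but your perfusion already controls temperature. More relevant is whether the stimulus could alter volume by moving whatever the compartment is joined to, since a mechanical disturbance can outweigh transport.

That happens with domes. The field makes their surrounding monolayer migrate, probably breaking the rim, and they deflate even though they inflate when the sheet is stalled. But this requires an attached sheet. Your cysts are closed and separate, with no rim or monolayer to pull on it, so you can read their swelling in the ordinary way.

Follow individual cysts in normal medium, because that removes variation in starting size. Record an hour of baseline, four hours of field and three of recovery, taking 1 µm slices at least every ten minutes. Divide each volume by its own baseline and compare with shams.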